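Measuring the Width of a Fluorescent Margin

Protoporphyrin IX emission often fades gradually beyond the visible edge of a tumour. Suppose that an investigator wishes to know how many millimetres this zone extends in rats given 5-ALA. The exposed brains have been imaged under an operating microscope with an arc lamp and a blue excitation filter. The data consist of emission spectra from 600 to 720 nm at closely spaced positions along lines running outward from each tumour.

The apparent width depends on the baseline. Autofluorescence declines with wavelength, but reflected lamp leakage rises and may be stronger. A baseline forced downward therefore enlarges errors and probably shortens the margin. Fit nonnegative PpIX and photoproduct spectra plus b₀ + b₁(λ − 660)/60, allowing either sign for both baseline coefficients. Mark the detectable edge where the PpIX amplitude ceases to exceed its own 99.99% confidence half-width, calculated from that position's fit. Because the bias is inferred, check its size by adding known signals to blank spectra and refitting.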